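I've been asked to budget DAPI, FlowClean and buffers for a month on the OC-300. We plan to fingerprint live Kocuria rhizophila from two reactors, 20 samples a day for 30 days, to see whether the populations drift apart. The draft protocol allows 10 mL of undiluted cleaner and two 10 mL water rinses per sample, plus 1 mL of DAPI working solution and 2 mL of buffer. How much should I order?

Each fingerprint comes from cells stained in chambers that have just held the previous sample and then the wash, so the cleaner's strength affects the data as well as the bill. Undiluted or 10% FlowClean slightly changes this organism's fingerprint even after two rinses. The shift may come from protease in leftover droplets or, in part, from differences between cultures. At 1% I avoid it and get about the same cleaning as at 10%, so I shouldn't price the draft as written.

For 600 samples, I need 6 L of wash to run through all the ports, chambers and syringes. At 1%, that is 60 mL of FlowClean and 5,940 mL of ultrapure water. The rinses take another 12 L of ultrapure water. DAPI working solution comes to 600 mL, and buffer to 1.2 L.

Roughly 1–4% of each sample will still reach the next, so a faint trace of one reactor's population in the other needn't be real. I'll add a fifth for blanks and priming.

I'll request 72 mL of FlowClean, 720 mL of DAPI solution, 1.44 L of buffer and 22 L of ultrapure water, and amend the protocol to 1%.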